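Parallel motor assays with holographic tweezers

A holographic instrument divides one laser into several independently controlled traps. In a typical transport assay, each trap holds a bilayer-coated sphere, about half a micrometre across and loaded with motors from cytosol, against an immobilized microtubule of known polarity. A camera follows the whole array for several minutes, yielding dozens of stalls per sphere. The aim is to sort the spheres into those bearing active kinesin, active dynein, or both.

Program the run as a series of short contacts. One long contact tests only the motors engaged on the small patch facing the track, so a sphere bearing both types can pull one way throughout. Adding traps supplies more spheres but leaves the same bias in each.

Record for about 45 seconds, then raise the array well above the tracks and glass. Extinguish each trap briefly to let its sphere rotate freely, recapture the sphere, and lower it onto its original microtubule. Space the traps widely, and discard any sphere whose identity becomes uncertain. Clear stalls in opposite directions, in any rounds, establish that both motors are present.

The number of trials, n, is the number of contacts showing activity. Estimate p as the plus-directed share of one-way first contacts, and choose n so that pⁿ + (1−p)ⁿ, the risk of overlooking a motor, is below 0.05. An even split requires six contacts, and a four-to-one split requires fourteen. This calculation assumes similar spheres and independent contacts, so measure reversal rates on the instrument before fixing its schedule.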